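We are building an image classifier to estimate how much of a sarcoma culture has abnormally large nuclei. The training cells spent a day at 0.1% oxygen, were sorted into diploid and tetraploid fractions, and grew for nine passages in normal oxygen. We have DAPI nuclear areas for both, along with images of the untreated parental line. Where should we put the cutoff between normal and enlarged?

Set the cutoff at the 95th percentile of never-hypoxic, passage-matched diploids, using your untreated parental cells as the fallback.

To see why, let normal nuclear area be A. At constant shape, area scales as volume^(2/3), so doubling volume gives about 1.6A.

The sorter selects DNA content on one day, but the selected diploids have still been through hypoxia. Their descendants can develop enlarged nuclei passages later. Write their median area as dA, while unexposed diploids remain at A.

The tetraploid-to-diploid ratio among exposed cells is then 1.6A / dA = 1.6/d. As d approaches 1.6, that ratio approaches one, although both fractions are enlarged. Your classifier would learn to call large nuclei normal.

An unexposed reference removes d from the denominator. Calculate log2(area / reference median) for each nucleus and flag scores above the reference's 95th percentile.

Evidence for this drift comes from one cell line, so estimate d yourself from early and late images and check that the reference held steady. Verify every fraction's ploidy by DNA cytometry at the passage used for training.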